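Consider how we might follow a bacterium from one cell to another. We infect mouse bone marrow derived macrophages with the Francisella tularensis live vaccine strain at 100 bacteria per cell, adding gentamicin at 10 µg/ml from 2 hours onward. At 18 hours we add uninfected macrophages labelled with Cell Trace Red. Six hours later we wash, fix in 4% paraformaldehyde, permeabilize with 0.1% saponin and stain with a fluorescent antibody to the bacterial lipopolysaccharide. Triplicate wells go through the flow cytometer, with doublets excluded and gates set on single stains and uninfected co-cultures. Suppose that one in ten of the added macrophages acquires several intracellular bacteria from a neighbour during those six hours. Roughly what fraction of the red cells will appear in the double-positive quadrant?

If I imagine this giving a wrong number despite clean controls, I look first at what the antibody sees. It detects lipopolysaccharide inside or outside a cell, on living or dead bacteria, and uninfected co-cultures cannot reveal which.

Could surface-bound bacteria inflate the count? To turn 10% into 20%, another tenth of the recipients would need to retain enough bacteria through washing to cross the gate. Gentamicin suppresses extracellular growth, unopsonised Francisella attaches rather inefficiently, and macrophages generally engulf firmly bound bacteria within tens of minutes, which is short beside six hours. Cells carrying only surface bacteria should therefore be a small group. Killed bacteria or shed antigen could add some signal, but the recipients arrive long after the inoculum, which I assume is removed at the gentamicin medium change, and traces of antigen should be dimmer than several whole organisms.

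Could infected donors masquerade as red recipients? A donor stuck to a recipient would do so, but doublet exclusion removes most such pairs. Cell Trace Red is covalently bound to cellular proteins, so a donor that picks up a little labelled material should stay far dimmer than a true recipient.

Finally, I consider missed transfers. Saponin opens both the plasma membrane and endosomal membranes of fixed cells, so with it kept in the staining buffer as usual, the antibody should reach cytosolic and vacuolar bacteria. Several bacteria, each coated in abundant antigen, should be readily detectable.

I would expect roughly 10% of the red cells to be double positive, perhaps slightly more from surface or ingested antigen. That is the double-positive count divided by all red singlets, since the percentage of total events will be lower according to the mixing ratio.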